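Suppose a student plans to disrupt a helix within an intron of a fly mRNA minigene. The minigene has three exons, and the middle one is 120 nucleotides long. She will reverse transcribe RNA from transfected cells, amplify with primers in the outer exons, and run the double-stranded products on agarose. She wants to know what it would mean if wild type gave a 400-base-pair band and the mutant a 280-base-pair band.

1. When can a shifted band falsely suggest a moved splice site?

It can when RNA circles themselves are run. In one tagged fly tRNA reporter, a helix mutation slows the intron circle on urea gels although its junction is unchanged.

2. Does that concern apply to her gel?

No. She is sizing linear, double-stranded DNA, so unusual migration of an RNA circle cannot arise.

3. What should she conclude?

The 120-base-pair difference matches the middle exon. She should read the bands by size as usual and report exon skipping in the mutant.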